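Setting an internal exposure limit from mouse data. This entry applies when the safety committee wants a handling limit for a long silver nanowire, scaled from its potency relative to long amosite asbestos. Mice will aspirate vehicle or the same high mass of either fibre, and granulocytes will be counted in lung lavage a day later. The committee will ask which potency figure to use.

1. Withhold the potency ratio initially. Amosite can yield fewer lavage granulocytes than these wires while causing worse lesions, which would distort your limit.
2. In well-replicated groups at 24 hours, lavage one lung and score the other, unwashed, blind for lesions. Washing collects only free airspace cells and misses thickened tissue.
3. Compare the orders. If they conflict, try reporting both rankings separately, which may guide the committee better.
4. Leave a conflicting pair unresolved, and supply a count-based ratio only when histology supports its direction.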